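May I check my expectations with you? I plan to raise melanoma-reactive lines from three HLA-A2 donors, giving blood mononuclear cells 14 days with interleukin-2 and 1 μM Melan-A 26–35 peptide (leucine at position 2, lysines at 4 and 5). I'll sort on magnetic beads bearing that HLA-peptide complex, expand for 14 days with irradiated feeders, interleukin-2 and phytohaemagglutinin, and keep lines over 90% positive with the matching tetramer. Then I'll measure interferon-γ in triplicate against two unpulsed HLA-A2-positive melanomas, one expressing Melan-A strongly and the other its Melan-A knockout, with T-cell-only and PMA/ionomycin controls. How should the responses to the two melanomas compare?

Your stimulation, beads and tetramer all select for receptors that fit the peptide you supply, whereas an unpulsed melanoma displays the natural sequence, EAAGIGILTV. Leucine at position 2 is buried in HLA-A2 and improves binding while largely preserving recognition. Positions 4 and 5, though, are central to what the receptor touches. Replacing glycine and isoleucine there with two long, positively charged lysines gives ELAKKGILTV, effectively a different antigen. Could enough cross-reactive cells come through anyway? An occasional clone might, but nothing in your procedure favours it, and 90% tetramer positivity only confirms binding to the analogue.

So, if you obtain lines, I'd expect little or no difference between the melanomas, with both near the T-cell-only background despite a strong PMA/ionomycin response. Any alloreactivity should appear against both.

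I'd switch to ELAGIGILTV for stimulation, sorting and staining, which should give lines that respond to the Melan-A-positive tumour and spare the knockout. If you need the lysine variant, titrate it alongside the natural peptide on knockout cells to measure cross-reactivity directly.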